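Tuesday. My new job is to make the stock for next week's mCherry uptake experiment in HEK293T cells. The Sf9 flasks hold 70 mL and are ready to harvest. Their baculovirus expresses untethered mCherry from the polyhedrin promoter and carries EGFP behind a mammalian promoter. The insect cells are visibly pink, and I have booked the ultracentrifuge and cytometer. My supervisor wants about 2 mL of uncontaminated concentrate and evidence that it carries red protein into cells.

The natural first attempt would be to pellet everything, filter the resuspended virus and accept a good EGFP titre as proof. That could give me a stock that turns cells green tomorrow but barely red today. Filtration after concentration severely cuts delivery of free protein while largely sparing DNA delivery. Perhaps the slack envelope shears and mCherry leaks out, although that is not settled. I cannot assume that wider pores or gentler pressure would help.

My only filtration will therefore come before the ultracentrifuge.

1. I will remove cells at 4,000 × g for 10 minutes and run the still-dilute supernatant through 0.45 µm PVDF.
2. I will spin two sterile tubes of about 35 mL each at 80,000 × g for 90 minutes.
3. I will gently take up each pellet in 1 mL of ice-cold sterile PBS, pH 7.4, and dispense it straight into sterile vials in the hood.
4. I will set up a contamination culture. Any growth means making a new batch.
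5. Next week's vials can stay at 4 °C, within the two-week limit. Spares get 5% glycerol, storage at −80 °C and a delivery check once thawed.

For the evidence, I need duplicate HEK293T plates with serial dilutions, spun at 600 × g for 30 minutes. One goes to the cytometer at six hours, within the mCherry peak, and the other at 24 hours for EGFP. Transducing units per mL are 0.1 × N / V, where N is the cell number and V is the stock volume in mL giving 10% green cells.

The red cells are what my supervisor needs to see. A pink stock proves little, because released mCherry is just as pink. To confirm packaging, I will check that it travels with virions through a 20–60% sucrose gradient. Any additional step must first preserve red signal in a split stock, dosed at equal, non-saturating transducing units per cell.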